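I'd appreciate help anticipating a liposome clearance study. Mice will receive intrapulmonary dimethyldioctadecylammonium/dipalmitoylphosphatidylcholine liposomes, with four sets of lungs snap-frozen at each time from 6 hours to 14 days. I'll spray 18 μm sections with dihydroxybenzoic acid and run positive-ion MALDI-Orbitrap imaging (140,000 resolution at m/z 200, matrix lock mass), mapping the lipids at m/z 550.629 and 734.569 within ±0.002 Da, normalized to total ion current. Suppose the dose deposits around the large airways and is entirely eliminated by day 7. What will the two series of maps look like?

Your maps will show any ion within each mass window, so what matters is what undosed lung contributes. Dimethyldioctadecylammonium (DDA) is synthetic, permanently charged and ionizes very well. Its formula, C38H80N+, puts it well clear of ordinary lung lipids and matrix clusters at your resolution, so appreciable background at 550.629 is unlikely.

The 734.569 ion is different. It is protonated dipalmitoylphosphatidylcholine (DPPC), the main phospholipid of pulmonary surfactant and normally one of the strongest lipid signals in lung. Your liposomal DPPC is the same molecule, so no resolving power can separate the two.

Normalization adds a smaller complication. Concentrated DDA can suppress other ions and inflate the total ion current, so early deposits may show little DPPC enhancement, or even a local dip.

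Expect the 550.629 maps to show bright patches around the large airways at 6 hours, fading to background by day 7 and staying blank at day 14. The 734.569 maps will show strong signal throughout the alveolar tissue at every time, including days 7 and 14, with at most an early local disturbance near the deposits. That persistence is native lipid and should not be read as retained liposomes.

Include undosed lungs to establish the baseline, and use the DDA maps to follow that component's clearance. To follow the administered DPPC as well, formulate with a labelled version such as DPPC-d62 and image its shifted mass.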